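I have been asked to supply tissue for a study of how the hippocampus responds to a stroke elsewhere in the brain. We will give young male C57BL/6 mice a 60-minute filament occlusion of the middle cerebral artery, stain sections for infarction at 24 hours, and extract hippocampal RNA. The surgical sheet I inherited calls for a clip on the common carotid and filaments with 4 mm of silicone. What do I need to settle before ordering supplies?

I need a living hippocampus, so that clip worries me. About half these mice lack the basilar connection to the posterior cerebral artery and feed it through the carotid. Clipping can infarct hippocampus and thalamus, roughly doubling the lesion, and I would be profiling dying tissue.

I'll enter through the external carotid stump, keeping the common carotid open. I'll temporarily tie the pterygopalatine artery to limit collateral flow, and order 1.5 mm coatings, since longer ones can block the posterior artery's origin. Results differ between labs, so I'll inspect posterior sections from pilot mice first.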